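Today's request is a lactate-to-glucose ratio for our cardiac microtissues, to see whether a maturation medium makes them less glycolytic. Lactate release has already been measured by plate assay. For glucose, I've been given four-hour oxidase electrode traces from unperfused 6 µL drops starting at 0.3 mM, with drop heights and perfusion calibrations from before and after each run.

Everything hangs on the denominator. Those currents come from peroxide, which may have collected in the drops. Reading them straight off the calibration would then undercount glucose consumed and make the tissues look too glycolytic.

It doesn't happen on every device, so my first job is a matching run with enzyme-free electrodes and drops without tissue. Negligible enzyme-free current and accurate blanks, once shrinkage is allowed for, would justify direct conversion.

Should peroxide prove sizable, I'll treat it as a second species. Its clearance constant, kP, comes from halting flow on a solution of peroxide alone. After removing background, I'll multiply each trace by V(t)/V0 and fit a·exp(−kP·t) + c·exp(−kt).

That k includes the sensor's consumption, about S/(F·V0) for a thin film, where S is the slope and F is Faraday's constant. Taking it away leaves kS. By time T, the tissue has consumed (kS/k)·C0·V0·(1 − exp(−kT)), which is my denominator.

I'm assuming first-order uptake and ignoring peroxide scavenging by cells, with a barely validated model. The ratios stay provisional until glucose assays on spent drops agree.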